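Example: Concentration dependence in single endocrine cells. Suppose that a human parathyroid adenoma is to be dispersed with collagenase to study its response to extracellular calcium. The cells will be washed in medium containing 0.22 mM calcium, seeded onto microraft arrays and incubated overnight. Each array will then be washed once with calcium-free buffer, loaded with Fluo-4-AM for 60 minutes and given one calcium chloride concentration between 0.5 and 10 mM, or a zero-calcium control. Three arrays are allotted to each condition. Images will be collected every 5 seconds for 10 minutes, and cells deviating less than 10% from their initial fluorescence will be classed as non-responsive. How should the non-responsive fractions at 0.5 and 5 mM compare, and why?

The non-responsive fraction should be much larger at 0.5 mM than at 5 mM. Parathyroid cells detect extracellular calcium through the calcium-sensing receptor, which activates phospholipase C, releasing stored calcium and promoting calcium entry. This response rises steeply over the low millimolar range. At 0.5 mM, most cells should stay within the 10% limit and resemble the zero-calcium control. At 5 mM, many should cross it, even allowing for the reduced sensitivity common in adenomas.

A flat trace need not mean that a cell cannot sense calcium, however. The cell might have taken up too little Fluo-4, or lost some stored calcium during the low-calcium handling. To undo the comparison, these effects would have to differ between conditions or silence nearly every cell. Here, all arrays come from one preparation and are washed and loaded identically before the test calcium is added, with three arrays per condition to reveal chance variation. An hour is an ordinary loading time, and measuring each cell against its own baseline largely compensates for uneven uptake. Partial store depletion could shrink the initial spike, but 10% is a modest threshold, and calcium entry over ten minutes also contributes to the signal.

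Preparation may therefore add some silent cells to both groups, but it should not erase the difference. Substantially fewer cells will be non-responsive at 5 mM, because that concentration activates the receptor far more strongly.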